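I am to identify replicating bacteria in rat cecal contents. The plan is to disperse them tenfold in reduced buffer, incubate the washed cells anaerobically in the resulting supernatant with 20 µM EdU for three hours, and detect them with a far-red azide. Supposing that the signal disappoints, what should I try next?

I would be asking for biosynthesis in a thin medium, and undersupplied cells can look incapable. Isolated mouse muscle, when stretched, detectably increases protein synthesis in complete medium but not in a simple supplemented buffer, possibly for want of nutrients. My supernatant could be just such a bath, making me mistake hungry bacteria for inactive ones.

Mouse fecal bacteria give essentially no labeling in diluted supernatant, probably because it cannot support replication, while a 1:1 mixture with reduced BHI broth labels about as well as pure broth. For rats this is only a suspicion. Before changing the dye, I will compare 0, 25, 50, 75 and 100% broth, each with a no-EdU control. If broth helps, I will use the least that matches pure broth and call the result replication potential.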